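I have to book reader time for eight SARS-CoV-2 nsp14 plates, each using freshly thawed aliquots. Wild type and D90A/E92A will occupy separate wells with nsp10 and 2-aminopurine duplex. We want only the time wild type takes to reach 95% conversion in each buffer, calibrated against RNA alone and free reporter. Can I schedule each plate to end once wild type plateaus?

Enzyme ageing through the day would be the common worry, but every plate gets fresh aliquots. I also notice that a fast reaction sets the stopping time for a potentially slow one, which can hide weak activity. D90A/E92A can rise late with nsp10, though other labs find it inactive by FRET or gel. Anyone wanting to call it dead should check with long reads of the subunits, apart and mixed.

For that uncertainty to hurt me, the mutant's trace would have to enter my answer. It doesn't, because the time comes entirely from wild-type wells and enzyme-free standards. The mutant could climb or stay level without moving that number.

I'll book eight slots, each long enough for setup and the slowest wild-type plateau, with no extra time for the mutant.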